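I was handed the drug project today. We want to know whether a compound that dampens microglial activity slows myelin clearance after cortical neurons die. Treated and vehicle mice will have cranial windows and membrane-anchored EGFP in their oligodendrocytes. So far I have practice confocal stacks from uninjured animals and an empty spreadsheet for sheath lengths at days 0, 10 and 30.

First I must move the whole series, day 0 included, to two-photon excitation at 920 nm. Sheaths deprived of axons can turn into bright chunks with barely visible membrane between them, and confocal may show that membrane as empty space. I would probably be calling myelin cleared while it was still there. If the compound changes how much the membrane thins, I could even mistake that for an effect on clearance.

My practice stacks cannot reassure me, since uninjured sheaths have not dimmed. I need pilot sheaths whose axons are gone, so I can tune power, averaging and threshold until the faint strands exceed background.

I will score chunks plus strands as a single sheath, removing only end shortening and blank stretches beyond the working cutoff of about 1.5 µm. The spreadsheet gets 100 × current length / day 0 length.

The support for this concern is qualitative, and I have no correction factor. I will estimate our confocal's shortfall from same-session images of affected and healthy sheaths on both microscopes, remembering that two-photon could miss membrane too.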